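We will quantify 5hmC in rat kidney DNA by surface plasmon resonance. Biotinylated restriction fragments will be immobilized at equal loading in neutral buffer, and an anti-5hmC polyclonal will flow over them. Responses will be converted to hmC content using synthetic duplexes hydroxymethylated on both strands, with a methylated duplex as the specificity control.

Every hmC in these standards faces another hmC, whereas kidney DNA contains mixed pairings. An antibody can bind hmC/hmC and hmC/mC yet hardly register hmC/C, even at high concentration. A flat mC/mC trace does not exclude this. Because the evidence covers only one polyclonal, we will first titrate ours over equally loaded, sequence-matched hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C surfaces. If the first two respond differently despite equal hmC, we will abandon the duplex calibration and measure fully separated strands against single-stranded standards.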